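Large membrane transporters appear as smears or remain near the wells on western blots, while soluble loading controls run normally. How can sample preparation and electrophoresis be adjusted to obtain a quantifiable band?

The likeliest cause is heat-induced aggregation, so stop boiling the samples. Hydrophobic transmembrane segments clump when heated, even in SDS, while soluble controls are unaffected. Instead, incubate for 30 minutes at room temperature or 15 to 30 minutes at 37 °C in sample buffer containing a final 2% SDS and 50 to 100 mM fresh DTT. Start with fresh lysate, because aggregates rarely redissolve.

Incomplete solubilization is the next suspect. Extract for 30 minutes on ice in RIPA or 1% dodecyl maltoside with protease inhibitors, keeping protein around 1 to 2 mg/mL. Reduce viscosity with nuclease or brief sonication, clear at 16,000 × g for 15 minutes, and load 10 to 20 µg. For stubborn samples, try 4% SDS with 4 to 8 M urea, unheated. If the signal is weak, enrich membranes at 100,000 × g for an hour.

A broad band that enters the gel often reflects glycosylation, and PNGase F should sharpen it. Replace the kit's boiling step with denaturation at 37 °C, and add NP-40 before the enzyme so SDS does not inactivate it.

Use a 3 to 8% Tris-acetate gel above about 150 kDa, or 7.5% Tris-glycine for smaller transporters, at 100 to 120 V. Wet transfer to 0.45 µm PVDF overnight at 30 V and 4 °C, with 10% methanol and 0.02 to 0.05% SDS. Stain the gel afterward to check transfer.

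For the quickest diagnosis, split one lysate between room temperature, 37, 70 and 95 °C, and add lanes for PNGase F treatment, the extraction pellet and a knockout or knockdown. Smearing that worsens with heat indicates aggregation, a strong pellet signal indicates poor extraction, and signal unchanged in the negative control is probably nonspecific.

To quantify, establish the linear range with a twofold dilution series and normalize to a total protein stain. Measure the same region in every lane, including all glycoforms, once little signal remains in the wells.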